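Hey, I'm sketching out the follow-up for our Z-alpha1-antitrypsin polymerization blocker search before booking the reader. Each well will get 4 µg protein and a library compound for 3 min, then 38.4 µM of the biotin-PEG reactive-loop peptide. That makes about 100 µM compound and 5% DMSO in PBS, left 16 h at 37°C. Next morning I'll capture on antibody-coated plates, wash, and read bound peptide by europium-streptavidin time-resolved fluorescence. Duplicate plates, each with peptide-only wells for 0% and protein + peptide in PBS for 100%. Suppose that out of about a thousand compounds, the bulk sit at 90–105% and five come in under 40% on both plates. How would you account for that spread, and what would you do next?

Let's imagine that we follow up these five, none blocks polymerization, and yet both plates looked perfect. What could our controls have missed?

We might first suspect solvent, because the compound wells contain 5% DMSO and our 100% wells contain only PBS. But the library itself tests this. Nearly a thousand wells with the same DMSO sit at 90–105%, so the solvent effect is a few percent at most and cannot explain a drop below 40%.

Next, a compound could interfere with detection. We wash before adding europium-streptavidin, so soluble quenchers and biotin mimics should mostly be gone. Reduced antibody capture is harder to exclude, since the compound is still present at that step.

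The more substantial risk is that we lose available protein. At 100 µM for 16 hours, a compound could aggregate or denature antitrypsin, or even promote polymerization and use up the site that our peptide enters. Each would reproducibly lower the signal. It only takes a few such compounds in a thousand, so they could well be among our five. That is a normal burden for a primary screen and tells us which follow-up matters.

We would read the spread as a mostly inactive library with ordinary assay scatter, plus five reproducible candidates for blocking peptide insertion, a hit rate of about 0.5%. We can book the reader and add DMSO-matched reference wells. Then we retest fresh, purity-checked compounds in dose response, with and without a little nonionic detergent, and add each to preformed protein–peptide complex just before capture to expose assay interference. Finally, we incubate Z protein with each survivor without peptide and use native PAGE or size exclusion to see whether soluble monomer is preserved. Those that preserve it earn the name polymerization blocker and move on to elastase-inhibition and cell secretion assays.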